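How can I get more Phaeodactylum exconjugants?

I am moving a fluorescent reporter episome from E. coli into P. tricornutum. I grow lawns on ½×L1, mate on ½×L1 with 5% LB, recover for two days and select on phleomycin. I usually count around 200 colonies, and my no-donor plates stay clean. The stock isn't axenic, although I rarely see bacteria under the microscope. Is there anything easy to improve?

Best answer: Grow your lawns on the agar you already use for mating. Saving LB for the mating step seems sensible for a photosynthetic organism, but it costs you twice. Growth with 5% LB gives roughly double the harvest, and those cells give roughly double the exconjugants even after you equalise their numbers. A sparse bacterial population like yours does not cancel the benefit.

For a litre, autoclave 10 g agar in 450 mL water, cool to 50°C, and stir in 500 mL sterile L1 plus 50 mL LB. Give the lawns four days in the light at 18°C, look for bacterial overgrowth, and adjust to 5 × 10⁸ diatoms/mL. Use 200 µL per mating and keep your two-day recovery, since shortening it to one loses about two thirds of the colonies.

The mechanism is unproven and the evidence is narrow, so run your old medium alongside once with equal diatom numbers. If your stock ever becomes heavily contaminated, reduce the bacteria before making that comparison.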